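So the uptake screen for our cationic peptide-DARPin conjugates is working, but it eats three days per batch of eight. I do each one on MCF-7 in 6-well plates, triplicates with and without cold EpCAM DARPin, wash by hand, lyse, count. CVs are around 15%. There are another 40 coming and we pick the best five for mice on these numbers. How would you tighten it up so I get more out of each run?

I'd move to 96-well plates, screen all 40 in two runs, then retest the best ten. A 15% CV is fine for shortlisting, but triplicates won't reliably separate fifth place from sixth.

1. Seed about 20,000 cells per well on poly-D-lysine, using the inner 60 wells. Quadruplicates with and without block fit six candidates and one reference conjugate per plate.
2. Keep your concentration and timing, with at least 100-fold cold DARPin. Use 1% BSA and low-binding tubes, and check each conjugate in coated cell-free wells, since cationic peptides stick to plastic.
3. Dose, wash and lyse with a multichannel, transferring into racked tubes. If you're gamma counting, breakaway wells save the lysis step.
4. Count dose standards for each conjugate and normalize to the plate's reference, so day-to-day drift doesn't pick your winners.
5. Shortlist on blockable uptake (total minus blocked) and the fraction blocked. High unblockable uptake is peptide-driven and tends to mean more off-target uptake in mice.

First rerun one finished batch of eight to check that the ranking holds. If counts are too low or cells wash off, use 48-well plates.

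Run the finalists together on three separate days, adding a heparin and acid wash to separate internalized from surface material. Test each on an EpCAM-negative line too, ideally an MCF-7 knockout, with and without block. Cold DARPin might also displace some nonspecific binding, flattering some peptides more than others. Rank on the drop with blocking on MCF-7 minus any drop on negative cells, at matched cell numbers. If that reshuffles the order, retest the near misses too. Check stability in mouse serum before choosing, because cationic peptides are often cleaved quickly.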